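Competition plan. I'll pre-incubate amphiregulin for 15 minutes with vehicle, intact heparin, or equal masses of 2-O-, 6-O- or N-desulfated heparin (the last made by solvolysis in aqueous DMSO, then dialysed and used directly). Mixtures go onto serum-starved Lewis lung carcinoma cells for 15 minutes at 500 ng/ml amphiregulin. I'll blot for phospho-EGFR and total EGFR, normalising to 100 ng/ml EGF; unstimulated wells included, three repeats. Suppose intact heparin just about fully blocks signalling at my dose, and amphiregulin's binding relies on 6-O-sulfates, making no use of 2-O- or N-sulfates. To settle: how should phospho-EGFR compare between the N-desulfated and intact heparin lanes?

Soluble heparin blocks signalling by sequestering amphiregulin, so any derivative that still binds should keep phospho-EGFR low. On sulfate requirements alone, N-desulfated heparin would qualify, since it retains most of its 6-O-sulfates.

However, solvolysis leaves free glucosamine amines, and this preparation has not been re-N-acetylated. A substantial share will be protonated at culture pH, replacing negative charges with positive ones on the very residues that carry the 6-O-sulfates. Most disaccharides are affected, so this should weaken binding to amphiregulin's basic heparin-binding region even though it makes no use of N-sulfates. Intact heparin only just achieves full blockade at this dose, leaving little excess to compensate for lost affinity.

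I should add N-desulfated, re-N-acetylated heparin, which caps the amines with neutral groups and should block about as well as intact heparin.

As planned, phospho-EGFR will probably be higher in the N-desulfated lane than in the near-baseline intact heparin lane, by an uncertain margin, falsely suggesting that N-sulfates are required.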